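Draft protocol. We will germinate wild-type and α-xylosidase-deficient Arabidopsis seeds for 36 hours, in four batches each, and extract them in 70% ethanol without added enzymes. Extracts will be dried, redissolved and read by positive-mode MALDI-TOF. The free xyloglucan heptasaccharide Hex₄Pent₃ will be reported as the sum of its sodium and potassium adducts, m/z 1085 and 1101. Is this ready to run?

Comments. Releasing fragments from the wall during extraction is the usual concern, but ethanol without enzymes leaves the polymer behind. The weaker point is that a peak in a crude mixture gets its name from position alone.

Whenever related molecules fall at one position, the expected one is credited with them all. In sequencing of tissue infected with the virus LCMV, counting antiviral RNAs by length also collects other viral fragments, probably messenger RNA ends.

Here, exchanging sodium for potassium adds 15.974 Da, while gaining oxygen adds 15.995 Da, and routine MALDI-TOF merges the two. These germinating mutant seeds are known to contain substantial oxidized heptasaccharide, so your sum would inflate the unmodified sugar and conceal a major product.

Do not assign 1101 to potassium by default. Amend the draft as follows.

1. Redissolve the dried extract in water and run high-resolution negative-mode LC-MS/MS, where deprotonated ions carry no metal.
2. Search for both 1061.341, the unmodified sugar, and 1077.336, its oxidized partner.
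3. Fragment the heavier ion. A cross-ring loss of 136 Da instead of 120 places the oxygen on the reducing-end residue.
4. Integrate each form separately, against sucrose if its level is stable.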